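On a BioID blot, a protein can give a faint band even with the labelling enzyme attached directly to it. The method marks nearby proteins with biotin, but some accept it badly, possibly because few of their lysines are exposed. Being close is not enough, and a test with such a second requirement loses true positives.

Consider a case from skin physiology.

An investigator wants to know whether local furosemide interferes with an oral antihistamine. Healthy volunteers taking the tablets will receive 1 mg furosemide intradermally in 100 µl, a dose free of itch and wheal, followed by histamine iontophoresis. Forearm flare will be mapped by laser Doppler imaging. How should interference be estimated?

Dilation here corresponds to proximity, and the two symptoms to the band. They appear only if sensation or leakage also occurs. An unnoticed response to the injection would inflate the final area, suggesting that the antihistamine had been weakened.

Injections can produce flare without itch or wheal. Saline alone gives some 3 cm², and this dose can add 3–4 cm². Published findings are inconsistent, and antihistamine treatment might change the figures, so measure the background in the medicated volunteers.

Give furosemide and equal-volume saline on opposite arms, both with and without histamine. Scan at baseline and every minute for ten minutes, keeping later scans matched. Calculate furosemide's excess with histamine minus its excess alone, repeat on placebo tablets, and estimate interference as the antihistamine value minus the placebo value, allowing that areas may not add linearly.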